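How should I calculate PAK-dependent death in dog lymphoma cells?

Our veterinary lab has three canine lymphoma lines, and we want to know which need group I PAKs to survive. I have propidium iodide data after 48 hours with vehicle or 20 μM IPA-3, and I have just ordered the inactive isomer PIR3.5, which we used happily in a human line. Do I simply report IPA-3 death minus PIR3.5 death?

Best answer: That subtraction assumes the isomers share their side effects, and they may not. In human HL-60 cells, PIR3.5 can kill most of a culture at a dose where IPA-3 kills a minority. The evidence is narrow and the cause unknown, so test each dog line yourself.

Run vehicle and both compounds at 5, 10 and 20 μM for 48 hours at one fixed density. Where PIR3.5 resembles vehicle, shared redox toxicity is less likely, though specificity remains unproven. Where it kills substantially, report that without subtracting it. Such a failure does not tell you how IPA-3 kills.

Before comparing lines, check how much drug they accumulate. After one hour of IPA-3, read unstained cells by flow cytometry at 405 nm excitation and 450 nm emission. Relative concentration is (treated mean fluorescence − untreated mean fluorescence) / cell diameter³. A seemingly resistant line may just hold less.

Call a line PAK-dependent only if an unrelated inhibitor or genetic depletion lowers PAK activity comparably and also kills it.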